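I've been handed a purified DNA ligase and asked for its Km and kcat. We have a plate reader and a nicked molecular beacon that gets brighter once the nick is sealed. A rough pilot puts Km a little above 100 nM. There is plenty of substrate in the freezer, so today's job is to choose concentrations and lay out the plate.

Most people would run the substrate out to ten times Km and fit everything. But that means micromolar beacon, and the reporter may fail before the enzyme saturates. Above roughly 300 nM, fluorescence can lag, so rates seem to drop even though sealing hasn't slowed. Those wells would drag down both Vmax and Km, or give me a fictitious Ki.

So I'll put eight concentrations between 10 and 225 nM, in triplicate. The evidence for that ceiling is thin, so I'll locate mine with extra wells at 300, 600 and 1,200 nM, cutting safely below any lag or decline.

If rates turn down, I'll ligate an end-labelled, quencher-free substrate under matching conditions, stop early and run a urea gel. Inhibition is worth considering only if fraction ligated × concentration falls too. High wells that rise promptly and match the gel can stay.

I'll divide valid slopes by the sealed-minus-nicked calibration slope, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E]. Reaching only twice Km leaves kcat extrapolated, which I'll state.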